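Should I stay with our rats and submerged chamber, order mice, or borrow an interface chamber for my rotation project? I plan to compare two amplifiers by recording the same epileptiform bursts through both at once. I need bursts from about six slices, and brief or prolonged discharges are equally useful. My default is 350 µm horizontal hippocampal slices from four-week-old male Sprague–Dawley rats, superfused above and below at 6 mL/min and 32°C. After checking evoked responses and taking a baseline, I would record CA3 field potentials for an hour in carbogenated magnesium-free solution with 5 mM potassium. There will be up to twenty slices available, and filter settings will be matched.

Six bursting slices out of twenty is a success rate of 30%, and the proposed conditions should comfortably exceed that. Removing magnesium relieves the block of NMDA receptors, 5 mM potassium adds depolarization, and the recurrent connections of CA3 readily turn that excitation into synchronized discharges. Horizontal slices from four-week-old rats should preserve enough of this circuitry at 350 µm.

The strongest argument for an interface chamber is that submerged slices can be short of oxygen and sustain network activity poorly. That mainly applies to slow perfusion over one surface, whereas you are supplying both surfaces at 6 mL/min and 32°C. Magnesium takes time to wash out, but an hour at that flow should leave ample recording after bursts begin, and the evoked responses will already have identified unhealthy slices. Species, chamber and preserved entorhinal connections would deserve more thought if you needed long seizure-like events, which are harder to obtain reliably. Since brief interictal-like bursts serve equally well, neither mice nor a borrowed chamber would solve a problem you have.

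Bursts will vary between slices and may change shape over the hour. That would confound sequential recordings, but your amplifiers see the same events at the same time, so each burst provides its own paired comparison. Matching the filters removes the most obvious artificial difference in amplitude and waveform. Using only males of one strain is also harmless, because your conclusion concerns the instruments.

Stay with your rats and submerged chamber, and run the protocol as written until you have your six or so bursting slices.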